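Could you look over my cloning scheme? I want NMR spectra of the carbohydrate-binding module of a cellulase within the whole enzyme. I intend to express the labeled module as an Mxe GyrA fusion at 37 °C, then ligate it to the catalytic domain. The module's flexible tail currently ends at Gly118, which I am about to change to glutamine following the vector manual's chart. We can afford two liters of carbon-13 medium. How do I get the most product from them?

Keep Gly118. The chart rewards easy cleavage, but Gln, like Lys and Arg, can also hydrolyze during warm expression, leaving almost half your label unable to ligate. Gln thioesters may join poorly too. Glycine generally loses a tenth at most, and releases well given 200 mM MESNA at pH 7.4 for 12 hours or longer at room temperature. Not every lab finds this, so rehearse without isotope. Express for six hours at 25 °C, look for free intein on a thiol-free gel, and confirm release and ligation before committing your two liters.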